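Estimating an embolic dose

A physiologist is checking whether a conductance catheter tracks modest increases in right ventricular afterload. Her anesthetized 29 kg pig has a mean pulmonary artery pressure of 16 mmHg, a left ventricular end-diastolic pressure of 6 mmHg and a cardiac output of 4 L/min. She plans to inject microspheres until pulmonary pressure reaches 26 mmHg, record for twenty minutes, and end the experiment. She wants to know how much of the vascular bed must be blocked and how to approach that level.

Treat the lung as many equal channels in parallel. Its resistance is the pressure drop divided by flow, so initially R₀ = (16 − 6) / 4 = 2.5 Wood units.

Blocking a fraction f leaves conductance proportional to 1 − f, giving R = R₀ / (1 − f). At unchanged flow, the target requires R = (26 − 6) / 4 = 5 Wood units. Therefore f = 1 − R₀/R = 0.5. Real vessels distend and recruit, so somewhat more than half may need blocking, although vasoconstriction works the other way.

Nothing in this calculation requires the blockage to be central. Site and persistence matter when the goal is severe proximal disease lasting weeks, where beads undershoot and long silk strands are appropriate. She needs a modest load for twenty minutes, which microspheres supply in fine increments.

She should therefore proceed as planned, injecting small aliquots under steady ventilation and remeasuring pressure and output after each. Since dR/df = R₀ / (1 − f)², resistance climbs ever faster, so aliquots should shrink near the target. She should stop at 26 mmHg, or earlier if output or systemic pressure falls.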